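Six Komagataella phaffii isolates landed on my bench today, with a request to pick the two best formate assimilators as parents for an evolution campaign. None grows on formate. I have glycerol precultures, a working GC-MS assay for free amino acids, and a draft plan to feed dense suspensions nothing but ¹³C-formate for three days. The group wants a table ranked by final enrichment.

Months of work hang on this ranking, and the harvest time could scramble it. Free pools keep turning over. Formate is such poor fuel that the cells probably starve, whereupon unlabelled biomass carbon displaces the label even with continued feeding. A good assimilator that fades early could finish last on day three. I'll rank at about 24 hours, while all six are still consuming formate.

1. I'll set up replicate labelled and unlabelled suspensions of each isolate, sampling at 2, 24 and 72 hours.
2. Every 5 to 12 hours I'll assay formate and restore it to 30 mM. Consumption is (previous post-feed concentration − present concentration)/(hours × cell density). If it plunges in any isolate before 24 hours, I'll bring the main harvest forward for the whole panel.
3. I'll quench in 60% methanol near −27 °C, filter promptly and extract in hot 75% ethanol.
4. After correcting areas for natural isotopes other than the metabolite's own carbons, I'll divide each isotopologue by the total. My score is the control's M+0 fraction, meaning the share without ¹³C, minus the labelled sample's.
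5. I'll keep only fragments whose controls agree with theory within 5%, and only scores exceeding both that measured error and replicate scatter.
6. I'll compare serine and methionine first, including fragments without the carboxyl carbon, since carboxyl-only label might be refixed ¹³CO₂.

The two parents will come from the main harvest, with differences inside the scatter reported as ties. The early sample shows where label enters, and the late one shows its loss. Methionine may hold up while everything else declines, so it cannot vouch for a late harvest.

The basis for 24 hours is thin, and isolates may differ. I'll inspect each time course before recommending anyone's parent strain, and note that enrichment is only a proxy for flux.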